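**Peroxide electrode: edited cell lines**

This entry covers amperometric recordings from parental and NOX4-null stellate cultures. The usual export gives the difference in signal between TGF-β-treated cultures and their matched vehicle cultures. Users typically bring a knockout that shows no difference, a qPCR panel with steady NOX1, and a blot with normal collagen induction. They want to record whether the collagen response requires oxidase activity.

1. Calibrate unsubtracted recordings and compare H₂O₂ / (mg protein × hours) across all four groups. Vehicle subtraction hides the raised baseline that an unresponsive knockout can have.
2. Blot p22phox and NOX1's other partners. NOX1 can maintain that baseline at constant expression while p22phox climbs, though causation is unproven.
3. If output is high, apply NOX1 siRNA to the knockout, because stable double deletion may fail. Peroxide and collagen induction must both fall to implicate NOX1.
4. Verify this in each line, since laboratories disagree. Consider oxidase independence only when induction persists with output suppressed.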